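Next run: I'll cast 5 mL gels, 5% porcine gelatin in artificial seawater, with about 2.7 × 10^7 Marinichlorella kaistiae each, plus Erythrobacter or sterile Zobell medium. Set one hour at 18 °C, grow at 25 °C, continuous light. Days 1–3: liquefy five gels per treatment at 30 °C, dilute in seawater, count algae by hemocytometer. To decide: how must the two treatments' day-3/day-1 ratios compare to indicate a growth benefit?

Let's follow the algae. We start with about 5.4 million per mL, and since we melt the whole gel, cells near the surface and in the interior all enter the sample, provided we include any free liquid. Brief warming to 30 °C should not harm these walled cells, and seawater avoids osmotic shock. They could settle or stick in gelatin that resets, so we melt fully, dilute with warm seawater and mix before loading. A tenfold dilution gives roughly 54 cells per large square at the starting density, which is comfortable to count.

Could recovery still mislead us? Any constant fractional loss cancels in day 3 over day 1, even if it differs between treatments. To fake a 1.5-fold advantage, we would need something like a third of the control cells to go missing on day 3 alone. That is unlikely with complete melting, and we would see heavy clumping in the chamber. We count daughter cells within clusters consistently, and the bacteria are too small to confuse with algae.

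So we calculate each treatment's mean day-3 density divided by its mean day-1 density. A benefit requires the Erythrobacter ratio to exceed the Zobell control ratio, with the confidence interval for their quotient above one. Merely exceeding one within the co-culture shows only growth. Because the gels are sacrificed, we treat them as independent and test the treatment-by-day interaction on log counts. The log of that quotient, divided by two days, gives the gain in net growth rate over this window.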